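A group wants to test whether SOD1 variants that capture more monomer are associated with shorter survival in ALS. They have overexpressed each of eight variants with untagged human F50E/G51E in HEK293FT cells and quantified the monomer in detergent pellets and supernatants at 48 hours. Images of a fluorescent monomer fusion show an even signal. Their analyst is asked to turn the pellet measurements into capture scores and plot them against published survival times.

Plotting those pellets directly would relate survival to a quantity that may contain no capture at all. To see why, write the monomer's pellet signal with variant v as

P(v) = U(v) + R(v),

where U is independently insoluble monomer and R is recruited monomer. Dividing by supernatant signal gives the aggregation index:

I(v) = [U(v) + R(v)] / S(v).

This tracks recruitment only when U is small. Even fluorescence cannot establish that, since insolubility need not produce inclusions. The test is to omit the variant under otherwise matched conditions, making R zero:

I(0) = U(0) / S(0).

Measure this beside wild-type and A4V standards. Scoring requires a value near wild type, but for this construct expect one near A4V.

Subtraction does not rescue the score, because

P(v) − P(0) = R(v) + [U(v) − U(0)].

Co-expression can alter insolubility, even lowering it, so the bracket cannot be assumed to vanish.

With a high baseline, compare I(v) and I(0) at 24 and 48 hours and label the differences as co-expression effects. Postpone relating capture to survival until association has independent support.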